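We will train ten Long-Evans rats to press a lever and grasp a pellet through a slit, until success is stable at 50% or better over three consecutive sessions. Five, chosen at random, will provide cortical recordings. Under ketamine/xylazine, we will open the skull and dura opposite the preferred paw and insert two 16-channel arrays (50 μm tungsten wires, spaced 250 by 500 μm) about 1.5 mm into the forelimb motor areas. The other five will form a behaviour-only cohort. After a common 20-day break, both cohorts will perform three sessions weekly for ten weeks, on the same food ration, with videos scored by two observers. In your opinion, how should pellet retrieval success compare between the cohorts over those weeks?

Retrieval success should be about the same in the two cohorts, with both holding near their trained level or improving somewhat over the ten weeks. Both may dip in the first few sessions after the break.

The arrays sit in the cortex that controls the reaching paw, so it is fair to ask whether they could damage the very skill being recorded. A lasting deficit would require substantial loss of the forelimb representation or its output. Thirty-two wires, each 50 μm across and 1.5 mm long, displace roughly 0.1 mm³, which is about 2% of the tissue the arrays span. Gliosis and some neuronal loss will extend a few tens of micrometres around each wire, but at this spacing most of the intervening cortex and its connections will survive. That is far less injury than a lesion destroying much of the forelimb area. A large haemorrhage or infection could impair an individual rat, but that would be a surgical complication and is not the expected outcome.

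The 20-day break also allows swelling and postoperative discomfort to subside before testing. Both cohorts reach the same criterion, are allocated at random, and share the break, ration and practice schedule, so none of those factors should separate them.

Five rats per cohort will not resolve differences of a few percentage points, but I would expect overlapping performance curves, with the implanted rats reaching proficiently throughout.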